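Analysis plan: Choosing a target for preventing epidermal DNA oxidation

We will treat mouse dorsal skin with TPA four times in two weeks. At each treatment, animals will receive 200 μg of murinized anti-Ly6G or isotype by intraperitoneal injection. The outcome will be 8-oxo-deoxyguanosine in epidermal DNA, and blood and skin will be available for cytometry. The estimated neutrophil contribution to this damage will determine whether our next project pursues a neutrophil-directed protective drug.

Labeling the whole group difference as the neutrophil contribution would assign to one population the result of changing two. In this model, murinized anti-Ly6G removes essentially all neutrophils and also elevates blood monocyte counts. Additional monocytes might add oxidants and conceal a benefit, or might reduce damage and imitate one. Neither has been demonstrated, so the drug decision will follow these steps.

1. We will quantify neutrophils and monocytes in blood 24 hours after every injection and in a fixed area of skin at termination. Neutrophil gates will use CD11b, Ly6C and scatter, with monocytes and eosinophils excluded, because bound antibody obscures Ly6G.

2. Samples, including skin digests, will receive counting beads. Cells per sample will equal cell events divided by bead events, multiplied by beads added. We will normalize to blood volume or skin area.

3. We will report differences from TPA-treated isotype controls with confidence intervals. The expected increase in skin monocyte percentage will trigger nothing, since neutrophil removal alone can produce it.

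4. If neutrophils are eliminated and monocyte counts agree with controls within reasonably tight intervals, we will interpret the DNA result directly.

5. If monocyte counts are higher in either compartment, interpretation will wait for a second cohort. It will receive 200 μg of rat 1A8, or the corresponding rat isotype, intraperitoneally with each of the four TPA treatments. Under this regimen, depletion is less complete and monocytes do not detectably increase.

6. That cohort must show stable monocytes and substantial skin depletion at termination, since mice can develop neutralizing antibodies against rat protein.

7. We will estimate each antibody's effect against its own control and assess the estimates jointly. Residual neutrophils make a null result with rat 1A8 insufficient by itself. Agreement will make extra monocytes an improbable explanation.

We will advance the drug project if damage falls under step 4 or under both regimens, and lower its priority if damage is consistently unchanged. If the regimens disagree or step 6 fails, we will defer the choice and run a genetic neutropenia study with identical counts.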